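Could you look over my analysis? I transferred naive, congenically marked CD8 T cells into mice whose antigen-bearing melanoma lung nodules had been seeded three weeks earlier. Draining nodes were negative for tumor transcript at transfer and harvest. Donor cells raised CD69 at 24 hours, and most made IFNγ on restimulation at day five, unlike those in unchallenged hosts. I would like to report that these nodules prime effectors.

Crediting donor IFNγ to the tumor is standard, but it overstates priming when transfer closely follows injection, probably because dying cells stimulate antigen-presenting cells. Your nodules were three weeks old, so that concern does not apply. Go ahead: gate on donor cells, subtract each mouse's no-peptide background, and compare IFNγ-positive percentages with unchallenged hosts, treating mice as replicates. Report effector priming for this line and antigen. Established nodules can instead give activation with little IFNγ, but laboratories disagree, so check that your result holds in your routine repeat.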